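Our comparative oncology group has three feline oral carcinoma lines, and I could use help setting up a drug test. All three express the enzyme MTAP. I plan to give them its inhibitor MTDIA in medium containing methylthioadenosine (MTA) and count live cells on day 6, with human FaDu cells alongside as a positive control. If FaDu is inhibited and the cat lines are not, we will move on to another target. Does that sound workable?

A flat result on day 6 could make you abandon a drug that works. With added MTA, human prostate cancer lines look resistant to MTDIA at four to six days, yet respond at nanomolar doses by day 12. FaDu responds within six days, so it shows that the drug is active without showing that your cells have had long enough. Whether feline cells are also slow is unsettled, so treat an early negative as unresolved.

Seed 125,000 cells per well in six-well plates, in triplicate. After 24 hours, start four treatments: vehicle, 100 nM MTDIA, 20 µM MTA, and both compounds. The supplement matters because prostate cultures stay insensitive without it. Refresh medium and compounds every 48 hours. On days 4, 8 and 12, trypsinize and count about 2% of the cells with trypan blue, replating the rest into larger vessels until the final count.

Pursue any line with clearly fewer cells in the combination than in MTA alone, even if that appears early, and drop none before its day 12 count.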